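Dear colleague,

Irradiating soil is meant to clear it of life, so that every colony grown from it later belongs to the bacterium you added. Yet resistant organisms can survive a heavy dose in dry soil. Too scarce to show in the first sterility test, they may multiply after rewetting and swell the final count.

Immunologists meet something similar when they mutate a peptide-presenting protein to hide it from T cells. A change that defeats one receptor may merely weaken another's grip, and the cells still respond, probably because they need so little stimulation. Both treatments leave a remnant, and both experiments magnify it. Now to your proposal.

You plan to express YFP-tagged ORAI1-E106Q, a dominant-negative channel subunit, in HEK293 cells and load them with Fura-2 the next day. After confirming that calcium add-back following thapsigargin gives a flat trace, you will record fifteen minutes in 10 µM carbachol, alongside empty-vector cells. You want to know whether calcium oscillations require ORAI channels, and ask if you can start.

Your zero is a disabled system, certified by one test and then used in another. Whatever slips beneath the first may be plenty for the second. The mutant is your irradiation, the add-back your sterility test, and the oscillating cell your easily satisfied T cell. Nothing multiplies here, but a trickle too faint for Fura-2 can probably keep the stores topped up. You could see continued spiking and wrongly declare ORAI dispensable.

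A flat add-back does not prove complete block. E106Q largely stops oscillations in HSG salivary cells, but only partly inhibits them in HEK293. Before starting, add cells lacking all three ORAI isoforms, which should stop after a few spikes at most. Record all groups side by side in 2 mM calcium, scoring spike frequency and the fractions that oscillate, plateau or fail to respond. Then give the mutant cells 5 µM Gd3+ to block entry. If their spiking stops, residual influx was probably sustaining it.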